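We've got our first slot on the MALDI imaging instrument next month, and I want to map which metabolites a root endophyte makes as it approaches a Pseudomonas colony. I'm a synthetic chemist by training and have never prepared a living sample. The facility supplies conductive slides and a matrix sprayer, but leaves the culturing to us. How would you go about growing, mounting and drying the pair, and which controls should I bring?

Grow them on thin agar, about 10 mL of half-strength PDA per 90 mm plate, at 25 °C. Start the fungus first, assuming your endophyte is one, then spot 1 µL of overnight Pseudomonas culture 10 to 15 mm away. Stagger plates to catch approach and contact.

Cut out the pair, slide it bubble-free onto the conductive side, and photograph it. Dry at 37 °C for several hours until flat, or in a desiccator for fragile metabolites, then spray DHB. If it flakes, try sieving matrix on before drying. Fluffy colonies may need imprinting or cryosectioning.

Bring both monocultures, blank agar and three replicate pairs, plus a spare for LC-MS identification. Rehearse the drying now, and clear live organisms and sample height with the facility, as loose spores and flakes contaminate the source.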